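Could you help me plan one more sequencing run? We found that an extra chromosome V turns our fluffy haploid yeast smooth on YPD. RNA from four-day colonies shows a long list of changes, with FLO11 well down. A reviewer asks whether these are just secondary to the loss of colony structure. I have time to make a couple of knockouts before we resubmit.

Most people would reach for flo11Δ, but it disturbs many genes, including FLO11's upstream regulators, and can mimic your disome through low Flo11. Losing structure may itself change little.

Make both cis3Δ and flo11Δ in the parent, two isolates each, and sequence them beside your original strains. Confirm that cis3Δ is smooth and keeps most FLO11 expression, since the evidence comes from one background. Estimate the structural effect from the quietest equally smooth mutant. Tell the reviewer that only similarly sized changes in all smooth strains are morphology candidates, while overlap confined to flo11Δ fits reduced Flo11.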